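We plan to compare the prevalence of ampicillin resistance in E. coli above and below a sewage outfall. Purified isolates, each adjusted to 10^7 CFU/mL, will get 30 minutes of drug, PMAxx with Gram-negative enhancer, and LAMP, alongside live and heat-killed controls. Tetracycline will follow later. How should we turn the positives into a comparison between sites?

Heavier bacterial loads downstream won't inflate the signals, since you standardise each isolate.

I'm more concerned that your treatment can affect the step that reports its success. An indicator can then fall while the underlying activity carries on. Sugar added to soil, for instance, can lower carbon dioxide release from organic matter even as nitrogen release rises, possibly because microbes change fuel while decomposition continues.

Your equivalent of that gas is amplifiable DNA, which depends on cells keeping dye out. If survivors let it in, both sites will seem low in resistance and a real difference could disappear.

With enhancer, ampicillin-exposed resistant E. coli can indeed read as dead, and neither of your controls would show it. The evidence is thin, so first expose known resistant and susceptible strains to 16 µg/mL ampicillin and compare 25 µM PMAxx with and without enhancer. Expect dye alone to separate them. Repeat for tetracycline at 8 µg/mL, expecting to need enhancer. Then compare proportions positive, using only runs where both exposed controls behave, and verify calls from each site by broth microdilution.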